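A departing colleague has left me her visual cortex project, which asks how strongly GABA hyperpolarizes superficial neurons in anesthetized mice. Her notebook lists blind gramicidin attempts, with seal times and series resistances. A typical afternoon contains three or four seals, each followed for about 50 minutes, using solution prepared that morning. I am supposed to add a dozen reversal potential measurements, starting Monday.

The biggest gain will come from giving up sooner. Under the right conditions, a patch that is going to work gets below 100 MΩ within about 10 minutes, and the stragglers reportedly never come good. Sitting for 50 minutes loses 40 that I could spend finding another neuron.

That timing assumes warm, fresh, concentrated gramicidin, so the morning batch has to go. Right before recording, I'll bring the internal solution to 37 °C, add 4 mg/mL DMSO stock to reach 80 μg/mL, vortex for 40 seconds, and sonicate for 20.

From the moment of sealing, I'll check a −10 mV step every half minute. Dividing 10 by the peak transient in nA gives series resistance in MΩ. Once it flattens out under 100, I record. If it is over 100 at minute ten, I withdraw, however tempting a slow decline looks.

This is a rule of thumb with little formal testing, so I'll graph all of Monday's attempts. If most stall, my first response will be a new batch of solution.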